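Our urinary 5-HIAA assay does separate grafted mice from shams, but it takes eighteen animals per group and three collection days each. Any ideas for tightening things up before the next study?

I would first normalize to creatinine, if you don't already, and use each mouse's pregraft baseline as a covariate. Then use your existing data to compare variation within and between mice.

- If daily variation dominates, acclimatize mice to the cages, fix the diet and collection times, and collect into chilled, acidified tubes protected from light.
- If differences between mice dominate, extra days add little. Standardize the graft and collect at a set tumor burden, or later for a larger signal.
- If assay replicates vary by more than about 10 to 15 percent, consider LC-MS/MS with a deuterated internal standard.
- If your grafts are serotonin-producing liver tumors, try log(serotonin/creatinine) in 24-hour urine, since serotonin can rise much more than 5-HIAA. This doesn't hold in every model, so check which separates your groups better in stored or pilot urine before switching.

Cutting the standard deviation by 30 percent would bring eighteen per group down to about ten. Also reanalyze using only your first two days, since the third may be dispensable.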